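Read hastily, a PET scan with a brightening skeleton says that injected cells are migrating into bone. Much of that signal can be radioactive metal that dying cells have shed into the circulation. Investigators give a metal-binding drug so that the loose label is excreted.

The general difficulty is that a label may last longer than the state it was chosen to represent, and the detector cannot tell when that state has ended.

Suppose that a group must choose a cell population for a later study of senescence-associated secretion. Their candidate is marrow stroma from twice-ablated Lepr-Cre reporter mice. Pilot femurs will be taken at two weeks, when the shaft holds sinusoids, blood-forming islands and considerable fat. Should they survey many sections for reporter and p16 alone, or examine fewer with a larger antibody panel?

The survey would infer a cell's current type from an indelible record of its past, and so include cells that have since become something else. As the metal outlasts the living cell, the reporter outlasts the stromal state, remaining bright in adipocytes formed after injury. The group could spend months collecting secretions from largely marker-negative stroma. Unlike loose metal, this label cannot be flushed away, so its bearers must be identified.

The larger panel is the better choice, because repeated injury produces p16 and SA-β-gal signal mainly in Lepr-lineage adipocytes. Include perilipin and LepR antibodies, and establish in z-stacks which cell contains each positive nucleus. Score adipocytes apart from perilipin-negative, LepR-positive stroma. Each type's share of all positive cells shows where the signal resides, while positives divided by that type's total shows how often it is affected. Pursue injury-induced stromal senescence only if this second figure is higher in injured stroma than in controls.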